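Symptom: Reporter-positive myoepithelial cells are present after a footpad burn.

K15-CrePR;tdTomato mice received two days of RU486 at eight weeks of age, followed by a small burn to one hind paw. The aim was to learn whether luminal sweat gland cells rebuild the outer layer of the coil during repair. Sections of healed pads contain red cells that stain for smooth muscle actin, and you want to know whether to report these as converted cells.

Likely cause: These cells may have been marked before the burn. K15 activity appears to broaden as glands mature, and even a two-day adult pulse labels long-lived myoepithelial cells.

Remedy: Treat a new cohort daily on postnatal days 5–9, then wait until eight weeks to injure, giving no more RU486. At day 22, verify in littermates that luminal labeling clearly exceeds vehicle levels and that almost no labeled coil cells are myoepithelial.

Check: Reports of this age effect are mixed. Compare uninjured paws from your early-dosed and adult-dosed mice to see whether it holds.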